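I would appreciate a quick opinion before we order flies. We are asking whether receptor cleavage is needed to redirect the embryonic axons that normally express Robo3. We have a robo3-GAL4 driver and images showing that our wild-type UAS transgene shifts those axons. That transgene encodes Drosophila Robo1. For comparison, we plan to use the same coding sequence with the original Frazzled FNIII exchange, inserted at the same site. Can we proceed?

A hurried review would see Robo3 beside Frazzled and wrongly reject a suitable construct. The concern applies when the exchange is made in the Robo3 protein. That chimera still undergoes cleavage in cultured cells and stops detectably associating with RPTP69d, which normally increases its surface presentation. Weak activity could then masquerade as a need for shedding, making cleavage mapping and a binding screen necessary.

In your experiment, robo3 supplies only the expression pattern. The protein being altered is Robo1, with the exchange known to block its cleavage, so you can order the flies.

Cross each UAS line to your driver at the same temperature, and include the driver alone as a baseline. As with any transgene pair, verify similar protein levels and delivery to the axon surface, and check processing on a blot of embryo extracts. Collect embryos at matching stages and measure axon distance from the midline with genotypes concealed, treating each embryo as a replicate. A smaller shift with the resistant receptor would support a contribution of Robo1 cleavage to redirecting these axons.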